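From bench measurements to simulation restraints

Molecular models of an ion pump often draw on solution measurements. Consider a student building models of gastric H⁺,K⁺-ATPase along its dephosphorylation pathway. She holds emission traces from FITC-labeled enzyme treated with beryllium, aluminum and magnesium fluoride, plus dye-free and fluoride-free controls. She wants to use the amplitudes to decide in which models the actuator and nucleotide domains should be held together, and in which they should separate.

Base the aluminum model on structural data, and take no restraint from its fluorescence. Aluminum fluoride can quench FITC strongly and apparently nonspecifically, so the model could acquire a domain separation that never occurs. Controls missing either dye or complex cannot reveal this.

For the other two analogs, compare 100 × (plateau − baseline)/baseline with that of true E2P, formed using 5 mM MgCl₂ and 5 mM phosphate. Treat a matching rise as qualitative support for domain contact, and a fall as support for separation. The quenching mechanism is unproven, so check complete mixtures on free dye and denatured labeled membranes.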